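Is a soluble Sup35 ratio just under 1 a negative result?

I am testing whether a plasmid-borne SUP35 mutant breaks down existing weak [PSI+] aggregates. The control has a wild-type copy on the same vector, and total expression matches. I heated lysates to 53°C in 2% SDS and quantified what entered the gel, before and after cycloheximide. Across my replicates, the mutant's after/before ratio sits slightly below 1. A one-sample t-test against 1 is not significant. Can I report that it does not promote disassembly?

Not from that test, because 1 is the wrong null value. It assumes that the soluble pool would stay put without the mutant. In weak [PSI+], fiber ends continue recruiting Sup35 while the ribosomes are stalled, so the control ratio is expected to be below 1. Your mutant could be releasing enough to make up most of that loss.

Calculate the same ratio for your wild-type plasmid cultures and do a two-sample comparison, with at least five replicates per strain. You are asking whether the mutant ratio is higher.

Next, repeat the experiment with each culture split so that one portion also receives 3 mM guanidine hydrochloride. Use a paired comparison to ask whether this Hsp104 inhibitor lowers the mutant ratio. Recovering the decline shows that the monomer is still capturable, which argues against poor incorporation as the explanation. Treat the control likewise to see what guanidine does generally.

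If both comparisons are supported, report enhanced resolubilization, inferred indirectly. If the strains are indistinguishable, try more mutant relative to wild type before settling on a negative.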